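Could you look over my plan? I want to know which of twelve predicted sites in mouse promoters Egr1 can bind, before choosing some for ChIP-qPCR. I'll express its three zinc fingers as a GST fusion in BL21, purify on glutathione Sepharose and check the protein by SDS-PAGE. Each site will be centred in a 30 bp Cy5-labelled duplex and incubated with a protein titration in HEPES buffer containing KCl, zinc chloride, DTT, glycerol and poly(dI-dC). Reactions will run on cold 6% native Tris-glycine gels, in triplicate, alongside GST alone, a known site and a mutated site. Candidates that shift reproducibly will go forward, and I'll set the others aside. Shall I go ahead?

A shifted Cy5 band shows that something has slowed the duplex, so the first concern is whether anything besides sequence recognition by Egr1 could do that. The tag, a bacterial contaminant or general attraction between basic fingers and DNA are all candidates. GST alone tests the tag and much of the bacterial background, while poly(dI-dC) absorbs nonspecific binding. If there were no specific recognition, the mutated site should shift about as readily as the candidates, and the titration would expose this. Sp1 and other mammalian proteins that favour GC-rich sites would complicate a nuclear extract, but they are absent here.

Hidden binding matters too, because negative sites will be set aside. Zinc fingers fail when they lose zinc or their cysteines oxidise, but the buffer supplies zinc and DTT, and Tris-glycine gels avoid the EDTA in TBE. SDS-PAGE cannot show that the protein is folded, but the known site can. Very weak complexes may dissociate during the run, although cold gels and a titration limit that loss to a level reasonable for shortlisting. A 30 bp duplex leaves about ten bases on either side of the nine-base site, keeping an end label and frayed ends away from the contacts.

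GST dimerisation could inflate apparent affinity, but each short probe carries one predicted site, and binding constants are not the aim. The three fingers contain the sequence recognition machinery, so omitting the rest of the protein is reasonable. Synthetic probes lack CpG methylation, though Egr1 is fairly tolerant of methylation within its site. Chromatin and partner proteins may alter occupancy in cells, which is what the subsequent ChIP-qPCR will address.

None of these risks seems likely to mislead the selection, and the existing controls would reveal the main ways the assay could fail. With fairly high confidence, the experiment should go ahead as planned.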